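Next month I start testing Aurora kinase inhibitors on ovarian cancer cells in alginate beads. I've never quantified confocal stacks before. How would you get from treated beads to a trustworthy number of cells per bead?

I'd count whole cells in 3D, because Aurora inhibitors produce multinucleated cells that inflate nuclear counts.

Stain live beads with calcein AM (2 µM), ethidium homodimer (4 µM) and Hoechst 33342 (5 µg/mL) for 45 minutes. Use HEPES saline containing calcium, since PBS weakens alginate. Image about ten whole beads per condition in each of three experiments, at 10x with 3 µm steps, checking that the far side remains visible.

Segment the calcein channel with Fiji's 3D Objects Counter, or Cellpose if cells touch. Keep and tally cells with fragmented or undetectable nuclei, since some drugs can abolish Hoechst signal, though yours may not. Compare with hand counts of cell bodies in control and top-dose beads, aiming for agreement within 10%.

Pilot this now, cross-checking by dissolving ten sister beads in 55 mM sodium citrate and counting on a haemocytometer. If tight spheroids form, make dissolution plus trypsin your main count.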